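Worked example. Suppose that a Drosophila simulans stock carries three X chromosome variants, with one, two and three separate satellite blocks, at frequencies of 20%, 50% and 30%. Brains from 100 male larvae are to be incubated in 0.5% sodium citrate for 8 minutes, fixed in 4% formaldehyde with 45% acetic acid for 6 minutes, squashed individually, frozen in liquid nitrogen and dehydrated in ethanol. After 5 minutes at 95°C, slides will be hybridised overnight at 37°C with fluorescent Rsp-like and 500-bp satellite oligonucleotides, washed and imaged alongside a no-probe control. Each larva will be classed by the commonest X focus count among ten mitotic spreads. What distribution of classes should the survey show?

Citrate swells the cells and spreads their chromosomes, and after denaturation the oligonucleotides bind their complementary repeats. Satellite blocks contain many copies of the target, so each gives a bright focus at a fixed position, with paired signals on sister chromatids counted as one. A male has a single X, so every spread from his brain displays the same variant.

Might uneven squashing or hybridisation put larvae in the wrong class? An occasional spread will have two foci merged, or one split or faint. To change the commonest count, however, the same error would have to dominate ten spreads from one brain. With bright, separate blocks this should be uncommon, and scattered miscounts will be outvoted.

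The survey should therefore recover the stock frequencies, with about 20 larvae showing one focus, 50 showing two and 30 showing three. Binomial sampling gives standard deviations of roughly four to five larvae per class, so a result such as 17, 54 and 29 would agree well with expectation.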